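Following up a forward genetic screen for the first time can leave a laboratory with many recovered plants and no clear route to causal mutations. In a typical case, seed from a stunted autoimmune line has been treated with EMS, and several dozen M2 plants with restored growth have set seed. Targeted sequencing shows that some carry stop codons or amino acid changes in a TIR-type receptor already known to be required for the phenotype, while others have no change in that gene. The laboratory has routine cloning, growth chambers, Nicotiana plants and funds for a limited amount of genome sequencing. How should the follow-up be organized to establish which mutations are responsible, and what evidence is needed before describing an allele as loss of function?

Sort the lines genetically first, and save genome sequencing for those the receptor cannot explain.

1. Confirm suppression and the original autoimmune mutation in M3 plants. Treat identical changes from one pool as siblings.
2. Backcross to the autoimmune parent to test dominance and cosegregation.
3. Cross recessive suppressors to a receptor null in that background, and intercross the rest. Dominant autoimmune alleles complicate this, so include control crosses.
4. For each unexplained complementation group, sequence the parent and about 50 pooled suppressed F2 plants at 30-fold coverage or more. Confirm candidates through independent alleles or complementation.

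Loss of function requires failed complementation or failed native-promoter rescue where wild type succeeds. Early stops are presumptive nulls. For missense alleles, add Nicotiana assays with immunoblots, remembering that overexpressed full-length receptors can hide defects. If the wild-type TIR fragment triggers death alone, test TIR substitutions there too. Reduced death in either format with normal accumulation indicates impairment, but confirm fragment-only failures genetically.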